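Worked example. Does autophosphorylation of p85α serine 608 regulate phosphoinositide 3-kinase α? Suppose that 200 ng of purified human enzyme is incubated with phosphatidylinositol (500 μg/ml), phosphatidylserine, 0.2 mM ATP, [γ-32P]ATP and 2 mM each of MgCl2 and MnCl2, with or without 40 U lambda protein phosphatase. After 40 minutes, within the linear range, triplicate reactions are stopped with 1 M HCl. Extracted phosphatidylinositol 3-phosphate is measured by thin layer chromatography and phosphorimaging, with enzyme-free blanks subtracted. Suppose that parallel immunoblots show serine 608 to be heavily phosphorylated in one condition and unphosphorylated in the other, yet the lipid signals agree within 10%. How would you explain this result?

Let's draw the two tubes. Both contain the same kinase, lipids, ATP and metals. Manganese supports both autophosphorylation and lambda phosphatase, so we expect serine 608 to be phosphorylated without the phosphatase and kept clear with it. The blots confirm that contrast, yet we recover the same amount of labelled lipid.

Could the phosphatase also be stripping the label from phosphatidylinositol 3-phosphate? Suppose dephosphorylation really doubled kinase activity. We would need the phosphatase to destroy about half the product, closely enough to bring the two signals within 10%. A fivefold activation would need about 80% destroyed. Lambda phosphatase is a protein phosphatase, and an inositol headgroup at a membrane surface is unlikely to be a good substrate. We would need both a substantial side activity and a coincidental cancellation, so this is a poor explanation. If phosphorylation stimulated the kinase instead, product loss would widen the gap.

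Next we ask whether the contrast existed for enough of the reaction. If phosphate accumulated only in the last few minutes, the final blot would overstate the difference between the tubes. But the site is heavily phosphorylated by 40 minutes, so it should have been substantially occupied for much of that time. Strong inhibition developing along the way would also bend the progress curve, and we are in the linear range. Timing could hide a small effect, but hardly a large one.

We therefore take the result at face value. The enzyme autophosphorylates serine 608, but that phosphate has little or no effect on its lipid kinase activity under these conditions, and a modification need not be a catalytic switch. Our conclusion covers the basal activity of purified enzyme on phosphatidylinositol, leaving open any role in receptor-driven activation, partner binding or turnover in cells.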